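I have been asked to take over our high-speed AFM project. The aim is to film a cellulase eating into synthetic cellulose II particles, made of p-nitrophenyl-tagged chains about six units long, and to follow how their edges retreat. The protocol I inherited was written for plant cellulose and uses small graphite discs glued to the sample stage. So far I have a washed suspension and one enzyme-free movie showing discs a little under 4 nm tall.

Edge retreat means nothing unless I can trust the starting edge. That height is reassuring only until I remember that this material has nearly the same height on graphite, where it forms soft circles that track poorly, as on mica, where it appears as stiff sheets. I could end up timing scan artefacts. The stage needs mica.

I will start from the established preparation: 4 mg/mL in water, 60 µL per cm² of fresh, bare mica, 16 hours in air, a water rinse, then 50 mM sodium acetate at pH 5.0. A quick soak from dilute suspension would be handier, but it is untested, so I cannot assume it works.

That recipe comes from ordinary tapping mode, and I must check it on my tiny stage. Before adding enzyme, I will film a solitary sheet at minimal force and confirm that trace matches retrace and that the outline persists. Otherwise I might mistake pushing for digestion. Any rates will apply to mica-bound material that has been dried, which may differ from suspended particles.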